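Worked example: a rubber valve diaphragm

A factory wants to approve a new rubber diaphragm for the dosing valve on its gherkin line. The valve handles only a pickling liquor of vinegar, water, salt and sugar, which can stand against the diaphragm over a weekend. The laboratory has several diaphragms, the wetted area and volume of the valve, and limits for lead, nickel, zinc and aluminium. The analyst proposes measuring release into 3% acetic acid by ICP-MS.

Run the test in 3% acetic acid as proposed. A parallel test in 50% ethanol is needed when an elastomer may touch dairy or alcoholic foods, because ethanol can release far more lead or nickel from some formulations. This diaphragm meets only an acidic, aqueous liquor, for which acetic acid is the appropriate simulant.

1. Cut replicate pieces and calculate the surface area of each, including its cut edges. Blot and weigh them.

2. Place each piece in its own polypropylene tube with 2 mL of acid per cm². Prepare tubes of acid without rubber as blanks, and treat them identically throughout.

3. Incubate for ten days at 40 °C. Weekend contact exceeds a day, so a 24-hour test would not cover it.

4. Blot and reweigh the pieces after one day and after ten. A large gain that later shrinks suggests that the material is degrading. A steady weight does not show that metal release is low.

5. Recover the liquid, add an internal standard such as ruthenium, and dilute tenfold with 3.5% nitric acid.

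6. Measure the four elements by ICP-MS. Allow for the dilution, use the internal standard to correct dilution errors, and derive quantification limits from the blanks.

7. Estimate each concentration in service as measured concentration × (area/volume in the valve) ÷ (area/volume in the test). The test ratio is 0.5 cm² per mL, so a valve with 0.1 cm² per mL would give one fifth of the measured value.

8. Compare each element with its limit. Repeat borderline measurements, and confirm any consequential failure in the pickling liquor itself.

If all four elements meet their limits, report that the diaphragm passes for release of these metals into acidic, aqueous foods. That conclusion covers its duty on the gherkin line, and no further simulant is needed.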